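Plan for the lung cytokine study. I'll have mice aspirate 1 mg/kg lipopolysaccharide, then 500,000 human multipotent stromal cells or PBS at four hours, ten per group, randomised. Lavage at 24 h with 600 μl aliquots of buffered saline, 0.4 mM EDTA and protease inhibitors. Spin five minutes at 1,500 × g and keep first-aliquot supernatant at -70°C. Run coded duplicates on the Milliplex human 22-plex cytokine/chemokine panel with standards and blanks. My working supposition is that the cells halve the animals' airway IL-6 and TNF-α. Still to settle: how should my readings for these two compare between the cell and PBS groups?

The panel is human, but the IL-6 and TNF-α I want to measure are mouse proteins. Each sandwich assay needs two antibodies to recognise its target. Mouse and human IL-6 share only roughly 40% of their sequence, and even for the better conserved TNF-α, human antibody pairs generally detect the mouse protein poorly or not at all.

So a real halving won't appear in these readings. The PBS group should sit at or near the blank for both. The cell group should also show little TNF-α, but may read higher for IL-6, because stromal cells secrete their own. That could make an effective treatment look inflammatory.

Could measuring 22 analytes together also distort the comparison? Modest multiplex bias would be largely shared by both groups and is unlikely to hide a twofold change within the standard range, so the format can stay.

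I'll order a mouse panel and check that its IL-6 and TNF-α assays ignore the human proteins. On that panel, if my supposition holds, the cell group should read about half the PBS group.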